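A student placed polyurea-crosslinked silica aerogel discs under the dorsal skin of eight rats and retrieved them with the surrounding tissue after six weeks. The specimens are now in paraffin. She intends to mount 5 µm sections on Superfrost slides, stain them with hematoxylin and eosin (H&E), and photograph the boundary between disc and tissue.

**What would a quick reading of her slides get wrong?**
It could mistake a disc-shaped gap for resorption. This aerogel survives processing and cutting, but readily detaches from Superfrost early in staining.

**Would poly-L-lysine or silane help?**
No, she should expect the same gap with either coating.

**What should she do instead?**
She should mount her sections on glass coated with egg albumin, which can retain the aerogel through H&E and coverslipping. Because the evidence is limited, she should first inspect one slide before dewaxing and again after coverslipping.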